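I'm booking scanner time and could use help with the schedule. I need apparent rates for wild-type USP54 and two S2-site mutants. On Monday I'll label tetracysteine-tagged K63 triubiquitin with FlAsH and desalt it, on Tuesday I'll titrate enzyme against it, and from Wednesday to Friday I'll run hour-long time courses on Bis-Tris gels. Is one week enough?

Your whole week, calibration included, rests on one modified substrate. If a modification slows the enzyme, calibrating against it absorbs the slowdown, and nothing afterward looks wrong.

That is the risk on Tuesday, because FlAsH impairs USP54. Thiol binding is a possible reason, but it isn't known whether free or bound dye is at fault, so desalting may achieve nothing. You would finish Friday with underestimated rates and no way to correct them.

I'd move the booking. Spend this week setting the enzyme concentration on unlabeled chains, from 300 nM USP54 and 3 µM substrate, which will also give you rough rates. In parallel, rebuild the trimer with one cysteine at the proximal C terminus, label it with 1.1 equivalents of TAMRA–maleimide, and allow time for dialysis and size exclusion. Reserve a day to compare it with unlabeled chains by Coomassie, and book your three scanning days after that.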